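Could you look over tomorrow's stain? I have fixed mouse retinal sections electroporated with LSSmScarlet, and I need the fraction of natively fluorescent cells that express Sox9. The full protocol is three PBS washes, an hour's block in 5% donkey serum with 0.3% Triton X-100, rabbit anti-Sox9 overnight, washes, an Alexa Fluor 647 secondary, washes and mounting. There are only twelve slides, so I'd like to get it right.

Go ahead as planned. With this reporter, the step I look for is the hydrogen peroxide block used before HRP detection. As little as 0.3% for a quarter of an hour can erase its native signal, so that step has to go when you count by fluorescence.

Your block contains only serum and detergent, and your secondary carries its own dye, so peroxide never touches the tissue. Stain with your normal controls, image the reporter and far-red channels, and divide the double-positive cells by all reporter-positive cells.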